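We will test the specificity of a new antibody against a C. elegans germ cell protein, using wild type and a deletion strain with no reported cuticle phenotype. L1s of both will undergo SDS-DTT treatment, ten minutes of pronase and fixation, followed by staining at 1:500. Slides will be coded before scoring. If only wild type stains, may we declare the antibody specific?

Review: The argument rests on a blank result from something that has to be opened before it can be tested. Such a blank can mean either that nothing is inside or that the inside was never sampled. Clinical microbiologists meet this with kidney stones, which can culture negative after brief grinding, probably because their few microbes remain lodged in the chunks.

Here the deletion strain could be the unopened stone. If antibody cannot enter it, even a badly cross-reacting antibody will give exactly the pattern you hope for, and you would approve a misleading reagent.

Equal pronase time does not establish equal entry. L1s of apparently ordinary strains may be ready after 7 minutes or only after 15–30, and an occasional strain is not ready at 30. This variation is unexplained and cannot be predicted from the deletion.

Replace the ten minutes with a visible endpoint. Check 1–2 µL from both tubes every few minutes, and halt each with 900 µL of L-15 plus serum once fragments and single cells begin to increase. I would also co-stain for an unrelated nuclear protein, which should appear in the deletion larvae. If they remain intact at 30 minutes, their blank is a technical failure, so have an independently constructed deletion strain in reserve.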